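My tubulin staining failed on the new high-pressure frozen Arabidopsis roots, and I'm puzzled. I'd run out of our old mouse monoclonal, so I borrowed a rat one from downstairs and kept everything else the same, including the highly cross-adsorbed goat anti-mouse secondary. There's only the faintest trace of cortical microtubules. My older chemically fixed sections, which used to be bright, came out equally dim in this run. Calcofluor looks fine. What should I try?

Use an anti-rat secondary. Highly cross-adsorbed anti-mouse antibodies have often been depleted of precisely the antibodies that recognize rat IgG, so yours would barely see the borrowed primary. That explains the faint trace, and your older sections going dim too argues against the high-pressure freezing being at fault. Check the datasheet for rat in the adsorption list.

Ask downstairs for a little of their anti-rat, along with their working dilution for the primary. Resin sections often need more antibody than whole cells, so I'd try 1:50 and 1:200 for a purified primary, overnight at 4 °C, then the secondary at about 1:200 for an hour at room temperature. Run old and new sections side by side, with a no-primary control. Elongating cells cut just beneath the wall are the best place to judge it, as grazing sections show the cortical arrays as lines rather than dots.

You can probably reuse the sections you've just stained, since the rat primary should still be bound. Soak off the mount, wash in buffer, reblock and add the anti-rat without letting them dry. That is also the quickest test, giving you an answer in about two hours.

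If both sets remain dim after a full restain with the right secondary, suspect the borrowed primary, either a tired aliquot or a clone that works poorly on plant tubulin in resin. Check the clone name and try a fresh aliquot, or reorder your old mouse monoclonal, which you know works. If the old sections come up bright and only the frozen roots stay weak, then look at the freeze substitution and embedding, particularly any osmium or epoxy, both of which can sharply reduce labeling.

If you later combine this rat antibody with a mouse primary, choose an anti-rat that is cross-adsorbed against mouse so that the channels stay separate.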